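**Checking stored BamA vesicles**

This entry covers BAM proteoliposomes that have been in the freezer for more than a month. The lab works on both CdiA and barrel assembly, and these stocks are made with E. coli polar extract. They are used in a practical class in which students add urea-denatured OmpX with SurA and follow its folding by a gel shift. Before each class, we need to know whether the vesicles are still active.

Most people would run the usual assay in extract, and here that is right.

1. Confirm the substrate. CdiA apparently inserts itself after docking on BamA, so its cleavage fails in extract and calls for DMPC. OmpX uses BamA's own folding activity, which extract supports.
2. Keep the extract, because it holds unassisted folding low.
3. Incubate OmpX and SurA with stored, fresh and empty vesicles, so that you have a reference and a blank.
4. Run unboiled samples to preserve the fold, and calculate folded/(folded + unfolded). Use the stock if it performs like fresh vesicles.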